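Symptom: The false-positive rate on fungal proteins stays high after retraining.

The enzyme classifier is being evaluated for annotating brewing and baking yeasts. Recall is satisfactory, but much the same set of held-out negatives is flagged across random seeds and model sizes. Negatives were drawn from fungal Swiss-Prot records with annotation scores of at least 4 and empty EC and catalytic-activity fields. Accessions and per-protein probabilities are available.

Possible cause: Some negatives are enzymes. A heavily annotated record may show catalysis only through its name, family or Gene Ontology terms, and retraining cannot repair a wrong test label.

Diagnosis: Fetch the latest records for all negatives, including unflagged ones, and set the probabilities aside. Apply rules in a fixed order, starting with qualifiers and cautions that reveal inactive homologs, inhibitors or noncatalytic subunits. Mark a record as an enzyme if it has an explicit EC number, reaction or catalytic term, and as a likely enzyme if the evidence is only suggestive. Reserve nonenzyme for a recognized noncatalytic role with nothing indicating catalysis. Leave sparse or contradictory records as uncertain. Spot-check each grade, then list its count, average probability and proportion flagged.

Resolution: Disproportionate flagging of the two enzyme grades implicates the labels, while flagged nonenzymes probably need work on the model. Describe the original figure as positive calls among proteins lacking enzyme annotation. Add the nonenzyme rate, including and excluding uncertain records. Homology-based annotations can share the classifier's errors, so agreement does not prove activity.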